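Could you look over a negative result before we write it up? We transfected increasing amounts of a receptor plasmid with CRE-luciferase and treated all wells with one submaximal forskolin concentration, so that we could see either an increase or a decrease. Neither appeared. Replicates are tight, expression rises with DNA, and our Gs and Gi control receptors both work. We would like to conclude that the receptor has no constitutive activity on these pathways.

Hold that conclusion. Your reporter adds Gs stimulation and Gi inhibition together, and a receptor engaging both can cancel itself across an entire titration. Controls that each use one pathway cannot rule this out.

1. Vary the background first. Calibrate forskolin in your line, then titrate receptor at zero, submaximal and high concentrations, initially 0, 5 and 50 µM. Low background favors seeing stimulation, and high background favors seeing inhibition.
2. Calculate fold response as receptor luminescence divided by empty-vector luminescence, matching cells, treatment and total DNA. Look for a reversal across backgrounds.
3. Block Gi/o with pertussis toxin at the submaximal concentration. An upward shift supports Gi/o, and a dose-dependent rise above toxin-treated vector indicates Gs. Gz escapes this block.
4. Compare Gαs/olf knockout and parental cells, rechecking the forskolin response, which can shrink sharply. Lost stimulation supports Gs, while new suppression supports Gi.
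5. Run your control receptors through both interventions, and confirm coupling with a dissociation BRET sensor.

How often cancellation occurs is unknown. If everything stays flat and the controls behave, you can report no detectable constitutive Gs or Gi activity.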